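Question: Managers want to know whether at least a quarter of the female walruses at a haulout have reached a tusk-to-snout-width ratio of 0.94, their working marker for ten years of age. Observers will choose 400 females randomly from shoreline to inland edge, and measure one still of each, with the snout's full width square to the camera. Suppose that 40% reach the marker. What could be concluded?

Model answer: Age groups may lie in different parts of a herd, but random selection throughout it removes that concern.

Lengths from lone images invite a different doubt, since anything inclined out of the picture plane appears shortened. Unnoticed nodding makes walruses score too young, which misleads whenever a conclusion could be produced by undermeasurement, such as an excess of juveniles.

This question, however, asks only whether a minimum is met. With snout width fully shown, tilt can drop a female below 0.94 but cannot lift one above it. Better views could only maintain or raise the 40%, and sampling error of about five percentage points leaves it well clear of 25%. The managers can conclude that at least a quarter have reached the marker, using the stills as they are.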